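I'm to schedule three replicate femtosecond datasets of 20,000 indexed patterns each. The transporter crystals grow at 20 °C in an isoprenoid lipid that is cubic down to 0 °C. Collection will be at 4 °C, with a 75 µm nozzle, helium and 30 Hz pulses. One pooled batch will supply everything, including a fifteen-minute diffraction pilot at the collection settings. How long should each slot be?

Frozen lipid is the obvious fear, but 4 °C is within this one's cubic range.

I'm also carrying a rate from one run to another, which fails if the amount of material in the beam changes between them. Chilling can do that: the stream, probably stiffer, widens and clumps under the pulses, giving perhaps twice the hits, a lower indexed share and more indexed frames. But to mislead me, that needs a pilot and a collection under different conditions. Only crystal growth happens at 20 °C. My pilot is cold and has the beam on, so its yield already includes any lumps.

Ordinary scaling will do. I'll divide 20,000 by the pilot's indexed frames per minute, add the usual reloading time, and book three such slots.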